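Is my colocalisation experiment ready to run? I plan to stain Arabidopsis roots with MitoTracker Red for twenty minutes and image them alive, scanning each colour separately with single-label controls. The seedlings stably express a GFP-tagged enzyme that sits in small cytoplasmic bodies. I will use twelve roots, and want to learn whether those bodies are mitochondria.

Best answer: Most people would ask about bleed-through, but your separate scans and controls cover that. The subtler issue is that every sample has a probe acting on a working structure, which may change in response. For example, antibody used to mark a protein leaving endothelial cells traps it at the exit and can exaggerate a drug's apparent effect. Such interference misleads only if it alters the property that you will interpret.

MitoTracker Red can make Arabidopsis mitochondria look larger and more elongated than protein markers do, which is why normal length has to be measured in unstained reporter plants. Yours may well look somewhat long. But you are asking about identity, and an elongated mitochondrion is still a mitochondrion, so the overlap means the same thing either way. Stain as planned, and score whether the green bodies coincide with the red ones.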